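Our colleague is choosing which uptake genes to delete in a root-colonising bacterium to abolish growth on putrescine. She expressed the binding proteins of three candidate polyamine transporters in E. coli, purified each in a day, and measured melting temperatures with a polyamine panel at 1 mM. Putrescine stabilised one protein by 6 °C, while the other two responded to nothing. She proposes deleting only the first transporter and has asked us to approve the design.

Most people would build that single deletion and dismiss the other two transporters. Yet the design depends on two negatives that cannot be trusted so far. E. coli makes polyamines, and either protein may have retained one through purification. Such preparations can look inert with millimolar ligand, whatever equilibrium arguments suggest, and then gain some 10 °C with it after stripping. An overlooked transporter could leave her mutant growing normally.

Before ordering primers, she should dialyse all three proteins against four changes of well-agitated buffer, since rebinding makes removal slow. She should then repeat the same panel with 20–40 µM protein. Any protein still silent should be unfolded in 6 M guanidine hydrochloride, refolded through two dialyses, filtered, checked for a cooperative melt and retested. Shifts of about 2 °C or more need calorimetric confirmation, and every confirmed putrescine binder belongs in the deletion plan.

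How often retained ligand explains a negative is unknown. The retest checks it here, and mutant growth will test actual transport.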